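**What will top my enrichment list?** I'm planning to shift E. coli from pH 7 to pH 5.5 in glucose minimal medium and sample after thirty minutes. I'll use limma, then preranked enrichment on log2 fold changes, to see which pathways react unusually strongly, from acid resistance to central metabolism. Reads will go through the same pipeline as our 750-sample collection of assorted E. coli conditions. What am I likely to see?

**Best answer.** You're holding every gene to one yardstick, though they differ in a second quantity that feeds the measurement. When that is so, the ranking partly sorts on the second quantity. Yeast geneticists meet this when they use volume gained before division as a timer. Gain also depends on growth rate, so a real delay can vanish in a sluggish mutant.

Your second quantity is plasticity, or how much a gene varies across conditions generally. Expect excitable stress pathways near the top. Their induction may be real, but you could overlook a constrained metabolic pathway whose modest shift is far more exceptional.

Regress plasticity out of the fold changes first. In your collection, fit each gene's standard deviation of log2(RPKM + 1) against its mean by LOESS (span 0.7). Plasticity is the residual plus the average fitted value.

Then, for significant genes in each direction, fit log10|LFC| against log10(plasticity) with span 0.5, where LFC is your log2 fold change. Rank on sign(LFC) × (10^e + 10^m), with e the residual and m that direction's mean fitted value. Pathway-level validation is limited, so show the unadjusted results too and verify anything gained.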